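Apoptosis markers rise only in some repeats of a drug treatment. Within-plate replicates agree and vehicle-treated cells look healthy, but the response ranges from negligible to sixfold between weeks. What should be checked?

My best bet is that the cells are in a different state at dosing each week, since sensitivity can change greatly while vehicle wells still look healthy. Check these in order:

1. Compare confluence, passage and time since feeding in strong and weak runs. Crowded cells often resist apoptosis, so seed counted cells from subconfluent flasks, dose at about 50 to 60% confluence, and stay within ten passages of thawing.
2. Check whether weak runs used older or repeatedly thawed drug. Use single-use aliquots, dilute freshly and look for precipitate.
3. Keep to one serum lot and concentration, because serum binds drugs and supplies survival factors.
4. Check timing and collection. Caspase activity peaks and falls, and washing discards apoptotic cells, so include the floaters.
5. Look at raw vehicle values, since a small, shifting baseline can produce large differences in fold change.

To separate these, test old and fresh drug at two densities, reading at roughly 6, 24 and 48 hours. Include 1 µM staurosporine for about 4 hours in this and future runs. If its response varies alongside your drug's, suspect the cells or detection.

Use several doses too, because a single dose on the steep part of the curve magnifies small shifts. If the variation persists, test for mycoplasma and thaw an early vial.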